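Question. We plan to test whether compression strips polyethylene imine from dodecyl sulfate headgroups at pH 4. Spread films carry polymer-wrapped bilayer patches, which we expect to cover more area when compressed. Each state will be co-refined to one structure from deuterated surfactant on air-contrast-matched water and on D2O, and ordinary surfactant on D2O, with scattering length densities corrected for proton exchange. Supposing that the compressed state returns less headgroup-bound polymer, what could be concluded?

Model answer. Exchange of the amine protons is the obvious worry, but the densities already allow for it.

More serious is that an amount is declared equal in three different samples. When a fit must accept a wrong amount, its adjustable quantities compensate. In apportioning air pollution, omitting gas combustion can inflate the share blamed on garbage burning while barely changing the fit, probably because garbage takes over their shared chemical markers.

Here the imposed amount is patch coverage, and the adjustable one is bound polymer. If one sample lacks patches, the model gives it too much underlying polymer, and may compensate by removing some from the headgroups. With more patches, the compressed state would be more exposed to this error, which could mimic stripping, so no conclusion yet follows.

In these films, coverage can be near 40% in the other two contrasts yet undetectable with deuterated surfactant on D2O, for reasons still unproven. Simulate each contrast from zero coverage upwards, removing the bilayer and the polymer beneath it together at zero. Refit with chains, headgroups, bound polymer and patch thicknesses shared, but with the underlying surfactant and polymer fractions separate for each contrast, allowing zero. Keep that separation if it clearly improves the fit. Stripping is supported only if the loss of bound polymer survives this test.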